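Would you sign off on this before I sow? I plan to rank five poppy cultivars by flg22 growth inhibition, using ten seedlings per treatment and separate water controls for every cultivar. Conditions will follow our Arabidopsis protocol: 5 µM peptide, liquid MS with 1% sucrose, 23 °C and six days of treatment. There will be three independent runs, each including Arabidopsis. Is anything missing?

Differences in natural vigour would be the usual objection, but your separate water controls allow for those.

What catches my eye is that the conditions were settled for an organism other than the ones being ranked. An inherited setting lies nearer to some candidates' needs than to others', and the remainder look worse than they are. Enzyme hunters run into this when they screen RNA polymerases in the mildly alkaline buffer of the standard T7 enzyme, and overlook good ones that need slight acidity.

Your cultivars are in the position of those new enzymes. Some could fall to the bottom because of the medium, and you would report a difference in sensitivity that vanishes in another recipe. A good Arabidopsis result would show only that the peptide works.

Specifically, 1% sucrose can mask flg22 growth inhibition in poppy, whereas Arabidopsis responds despite it. The evidence is slim, and the idea that sugar pays the growth cost of defence remains a suggestion, but I would change the plan.

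Make the treatment medium sucrose-free, at 500 µL per well. It needs no replacement, and responsive poppies should show around 25% inhibition. Before your three runs, do a pilot crossing 0% and 1% sucrose with water and flg22, keeping MS strength and handling identical. Confirm that the sugar-free controls are healthy, calculate inhibition within each cultivar and medium, and describe any cultivar difference seen only with sucrose as medium-dependent.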